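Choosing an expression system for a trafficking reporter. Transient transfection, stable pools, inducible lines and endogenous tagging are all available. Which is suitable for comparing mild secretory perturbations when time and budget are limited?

I'd use a doxycycline-inducible stable pool. Mild defects can depend on how much cargo a cell makes, and an inducible pool gives adjustable levels in about two to three weeks without cloning.

Use an all-in-one Tet-On vector, delivered by piggyBac or by lentivirus at a multiplicity of about 0.3, then select and freeze early stocks. Titrate doxycycline from 10 to 1,000 ng/ml for 16 to 24 hours and take the lowest dose giving a clean signal, plus a high, well-tolerated dose. Partial loss of ER export capacity, such as depleting one COPII paralogue, may show mainly under heavy load, so pilot your perturbation at both. Induce after the perturbation is established. Induction alone doesn't synchronise transport well, so use a RUSH reporter if you need kinetics.

The alternatives are better in particular cases.

- A constitutive stable pool is simplest if the cargo is well tolerated and you already have the vector. Use a modest promoter such as PGK and keep a broad expression range when sorting.
- Transient transfection suits a pilot, many constructs or a deadline within two weeks. Keep healthy bright cells and compare conditions separately in low, medium and high expressers.
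- Endogenous tagging is best for confirming a key result at native levels, but often takes months and may give a dim signal.

Whichever you choose, measure surface and total reporter in each cell, and check sensitivity with a low-dose brefeldin A titration. Detecting a complete block doesn't show that you can resolve a 15% change.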